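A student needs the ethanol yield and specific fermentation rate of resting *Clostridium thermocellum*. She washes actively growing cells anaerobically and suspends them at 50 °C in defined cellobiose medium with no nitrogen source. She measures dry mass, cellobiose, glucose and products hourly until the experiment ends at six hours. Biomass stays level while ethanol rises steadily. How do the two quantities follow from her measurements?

Calculate directly from the samples she has. Nitrogen omission stalls fermentation after roughly 24 hours, which makes sulfur limitation preferable for longer incubations, but hers ends at six.

Cellobiose that disappears is either metabolized or released as two glucose molecules. If C is cellobiose consumed and G is glucose released, both in mmol/L, the fermented amount F satisfies C = F + G/2. Hence F = C − G/2.

An ethanol increase E then gives the yield E/F. Constant biomass X, working at specific rate q for time Δt, ferments F = qXΔt, so q = F/(XΔt) for each interval.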